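"Slow transport" is the easy misreading when a radioactively labelled protein lingers in trypanosomes. The experiment assumes that diluting the radioactive amino acids ends labelling. Some lines of these parasites go on labelling regardless, perhaps using an internal supply, so newly labelled molecules disguise the departure of older ones.

What I take from this is that a stopping step may only reduce a process, and the remainder then contaminates whatever I measure next.

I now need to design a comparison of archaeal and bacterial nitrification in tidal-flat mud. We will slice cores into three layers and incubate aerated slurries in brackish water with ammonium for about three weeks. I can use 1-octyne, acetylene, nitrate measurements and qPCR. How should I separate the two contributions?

Octyne would be my stopping step, and continued bacterial oxidation my continued labelling, though the resemblance is one of logic only. I would overestimate the archaea, most severely in whichever layer was least inhibited, and might mistake that for ecology. Stream sediment bacteria can remain substantially active under replenished 4 µM octyne. Whether those in tidal mud do is something I must find out.

Each layer will get uninhibited, acetylene and no-ammonium bottles, plus several octyne doses. I will measure nitrate throughout, and both groups' amoA genes before and after. Should bacteria grow while nitrate builds under octyne, I will model the treatments together and estimate the uninhibited fraction of bacterial activity, layer by layer, before dividing up the total.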